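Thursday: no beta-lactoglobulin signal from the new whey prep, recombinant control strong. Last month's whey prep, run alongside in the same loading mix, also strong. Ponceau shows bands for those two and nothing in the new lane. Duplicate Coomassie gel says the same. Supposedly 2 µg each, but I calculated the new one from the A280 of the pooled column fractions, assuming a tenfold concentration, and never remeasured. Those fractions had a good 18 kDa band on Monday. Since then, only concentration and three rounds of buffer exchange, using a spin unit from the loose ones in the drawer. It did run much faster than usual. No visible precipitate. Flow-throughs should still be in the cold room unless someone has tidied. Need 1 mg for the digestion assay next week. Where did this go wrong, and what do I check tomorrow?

Your protein most likely went through the spin unit. The fast run suggests either too high a cutoff or a damaged membrane. With Coomassie and Ponceau both blank, the blot is not at fault.

1. Rescue all the flow-throughs, especially the first, and read the cutoff on the unit if you can find it.
2. Measure the A280 of the retentate and each flow-through against the matching buffer. Beta-lactoglobulin at 1 mg/mL reads about 0.96 over 1 cm. Compare total milligrams with Monday's pool.
3. Run a Coomassie gel of the flow-throughs, a full well of retentate and any leftover pool. The first flow-through should be nearly as concentrated as the pool if the protein passed freely.

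If it's there, concentrate it in a new, labelled 3 kDa unit, checking the first filtrate before continuing. Remeasure after buffer exchange.

If the flow-throughs are empty, it may have stuck to the membrane, although that fits the fast run less well. Soak the membrane in a little buffer, pipette gently over it and test the rinse.

If you can't recover 1 mg, check the column's side fractions and start another prep tomorrow. Purchased beta-lactoglobulin is a good backup if the assay doesn't require your own material.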